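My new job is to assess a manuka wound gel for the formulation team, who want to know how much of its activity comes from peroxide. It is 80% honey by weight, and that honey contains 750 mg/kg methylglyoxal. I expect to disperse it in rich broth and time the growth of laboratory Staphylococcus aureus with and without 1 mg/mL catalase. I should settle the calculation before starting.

Simple subtraction could flatter peroxide. In broth, this catalase dose usually shortens the delay from reagent methylglyoxal (MGO) too, and enzyme alone would never show me that. Whether the same happens in honey, let alone this gel, is not established.

The gel should hold about 600 mg/kg MGO, so each 1% w/v needs a match of 6 mg/L. I will run replicate gel and MGO dilutions with and without catalase, plus untreated, enzyme-only, sugar-only and gel-base controls. Starting from 1,000 CFU/mL, I will read absorbance at 595 nm hourly for a day and compare times to 10% of maximum, wherever growth is delayed but not stopped.

The hours catalase removes from the gel's delay are my upper estimate. If it also shortens the MGO delay beyond scatter, I will subtract those hours for a lower estimate, stopping at zero. That range is an unvalidated first attempt, which assumes additive delays and that the reagent behaves like the gel's MGO.

The team will get the upper estimate, with any MGO rescue and resulting range beside it.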